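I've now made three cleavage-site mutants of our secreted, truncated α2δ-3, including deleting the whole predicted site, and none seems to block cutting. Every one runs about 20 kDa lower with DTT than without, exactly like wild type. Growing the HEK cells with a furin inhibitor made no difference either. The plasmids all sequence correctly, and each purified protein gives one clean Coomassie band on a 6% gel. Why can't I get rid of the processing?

My best bet is that there is little processing to block, and that even your wild type is mostly uncleaved. Reduction usually slows a single chain, but secreted, truncated α2δ-1 from HEK cells can run faster with DTT, by about the size of δ, while remaining mostly one chain. Your α2δ-3 may do the same, though it needs its own test. A 6% gel would lose free δ at the dye front, so you haven't seen whether it exists.

Run wild type and mutants on a 4–20% gel, with and without DTT, loading about 5 µg and keeping the front on. Include PNGase F-treated lanes, since glycosylated δ smears and stains poorly. Blot a lightly loaded duplicate for δ or a C-terminal tag. If the signal stays with the large band after full reduction, that material is single-chain, and a faint small band alongside it suggests only minor cleavage. Without an antibody, look for δ peptides in the excised reduced band, or compare intact masses with and without reduction, ideally after deglycosylation. Cleaved protein loses the mass of δ, whereas a single chain barely changes.

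If most of the signal moves to a small band, the likely explanation is another protease cutting nearby in an exposed loop. Identify that band's N terminus by Edman sequencing before designing more mutants, and try an earlier, serum-free harvest with protease inhibitors during purification.

If everything is single-chain, you already have your unprocessed protein. For a cleaved comparison, insert a 3C protease site at the predicted junction and cut after purification.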